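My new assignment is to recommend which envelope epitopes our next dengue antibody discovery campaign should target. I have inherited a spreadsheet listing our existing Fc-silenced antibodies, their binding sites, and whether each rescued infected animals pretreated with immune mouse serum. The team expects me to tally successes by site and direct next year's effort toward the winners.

Each rescue label describes an antibody paired with one serum, because protection seems to involve competing with that serum's antibodies. My tally could therefore write off epitopes that work against a human repertoire.

Before counting, I will retest representatives of every site against human sera from primary infections with other serotypes. I will measure how much they suppress each serum's peak enhancement in K562 cells, then assess survival with those sera in mice. Only the human-serum survival results will rule sites out. Since supporting evidence is slim, I want agreement between donors.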